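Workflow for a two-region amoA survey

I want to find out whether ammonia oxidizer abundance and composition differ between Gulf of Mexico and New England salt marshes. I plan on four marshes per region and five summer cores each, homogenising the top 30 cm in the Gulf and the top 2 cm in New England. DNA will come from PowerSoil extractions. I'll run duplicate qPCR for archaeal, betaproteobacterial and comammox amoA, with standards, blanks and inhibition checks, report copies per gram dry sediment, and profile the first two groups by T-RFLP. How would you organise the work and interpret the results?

Let's sketch the two cores beside the oxygen supply. In waterlogged marsh sediment, oxygen typically runs out within millimetres, with deeper pockets around roots and burrows. Ammonia oxidizers need it, so we expect them to concentrate near the surface.

Our New England sample captures that zone, whereas our Gulf sample mixes it with another 28 cm of largely anoxic sediment. Suppose both regions have identical profiles, with roughly ten million copies per gram in the top 2 cm and a tenth of that below. At equal bulk density, the Gulf homogenate reads 1.6 million, about sixfold lower. With nothing below, the gap reaches fifteenfold. Roots could soften this, but it still rivals any likely regional difference. Deeper material also brings different lineages and relic DNA, shifting group ratios and T-RFLP profiles.

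Dry-weight normalisation and qPCR controls cannot fix this, and neither can statistics, because depth and region coincide completely.

We should therefore sample 0–2 cm in both regions, matching vegetation and tidal elevation, and slice identical deeper intervals in both if wanted. Then we run the planned assays with regions mixed across batches, treating cores as nested within marshes. As currently planned, we would probably see lower Gulf abundance and different composition, but could attribute neither to region.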